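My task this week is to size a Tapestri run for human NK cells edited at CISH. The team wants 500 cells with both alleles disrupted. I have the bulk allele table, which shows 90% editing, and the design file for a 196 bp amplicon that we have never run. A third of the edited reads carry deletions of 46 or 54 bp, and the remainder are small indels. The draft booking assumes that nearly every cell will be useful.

I cannot carry 90% into this booking. Those deletions leave products of 150 and 142 bp, well below the approximate 170 bp caution mark. Although the primers still match, a droplet assay can miss many deletions longer than about 40 bp in an amplicon this short.

With E as the edited fraction and L as the long-deletion share, my working rate is E × (1 − L) = 0.90 × 2/3 = 60%. That counts only small indels. Excluding the missed alleles from the denominator would give about 86%, but I will reserve capacity against 60%. The cells themselves are no less edited.

Because the basis for this allowance is slim, I want a matched bulk and single-cell pilot. I will compare allele rates and length histograms, and trace any missing deletions through junction reads, cell depth, and failed calls. If they come through normally, the allowance goes. The final cell count will be 500 divided by the product of the pilot's biallelic fraction and genotyping rate, with zygosity marked uncertain if alleles are dropping out.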